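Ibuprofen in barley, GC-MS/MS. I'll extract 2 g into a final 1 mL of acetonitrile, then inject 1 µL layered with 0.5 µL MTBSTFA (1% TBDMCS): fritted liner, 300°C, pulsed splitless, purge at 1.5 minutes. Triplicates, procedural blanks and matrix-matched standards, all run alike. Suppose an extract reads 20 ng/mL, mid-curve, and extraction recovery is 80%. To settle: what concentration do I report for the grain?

The reading comes from the silylated derivative, so first I should consider whether brief contact in the inlet converts less ibuprofen than heating in a vial would. To bias the result, conversion would have to differ between samples and standards, or be so poor that the peak could not be measured reliably.

Neither is likely here. Ibuprofen has a single carboxylic acid group, which MTBSTFA silylates readily, and the hot fritted liner provides mixing and surface for the reaction. At 20 ng/mL, a 1 µL injection contains 20 pg, or about 0.1 pmol. Half a microlitre of reagent is roughly 2 µmol, an excess of more than ten million-fold over the analyte. Barley co-extractives will consume some reagent, but the matrix-matched standards carry the same load and meet the same inlet conditions. If conversion were only 70%, for example, both responses would fall by the same proportion and the calculated concentration would be unchanged. The sample also reads mid-curve, so sensitivity is adequate. No derivatization correction is needed.

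The final extract contains 20 ng/mL × 1 mL = 20 ng of ibuprofen. That came from 2 g of barley, giving 10 ng/g before correction. The 0.5 µL of reagent adds no dilution factor, because standards and samples both deliver 1 µL of solution with the same reagent volume.

The matrix-matched standards, prepared by spiking blank extract, account for matrix effects on the response but not for losses during extraction. The 80% recovery is therefore applied once: 10 ng/g ÷ 0.80 = 12.5 ng/g.

I will report 12.5 ng/g (12.5 µg/kg) of ibuprofen in the grain as weighed, stating that it is corrected for 80% recovery from a measured 10 ng/g.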